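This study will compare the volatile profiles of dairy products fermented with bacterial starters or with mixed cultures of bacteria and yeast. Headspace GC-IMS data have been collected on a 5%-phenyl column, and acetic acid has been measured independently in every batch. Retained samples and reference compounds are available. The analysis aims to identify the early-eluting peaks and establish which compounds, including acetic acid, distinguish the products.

Peaks are normally named by matching a standard's retention and drift times, but here ethyl acetate and diacetyl can jointly reproduce three acetic acid peaks. The acid itself may escape detection at roughly 700 mg/L. Because the overlap occurs in some laboratories and not others, the analyst must verify it locally.

We will first record separate standards of all three compounds and ethanol. Any acid assignment will then depend on a detectability test. The candidate peaks must appear in a comparable bacterial ferment with equal or higher assayed acetic acid, or grow after spiking at matched pH. Otherwise, only peaks matching our ethyl acetate or diacetyl standards will be tentatively reassigned, overlaps will be declared, and acid values will come from the independent assay. Where available, GC-MS covering m/z 43 and 45 will provide a cross-check.

If diacetyl overlaps the acid, we will use a polar column or, within hardware limits, test drift tube temperatures from 60 to 140 °C. We will adopt the lowest that separates them, possibly about 120 °C, then recheck every standard and an ethanol-rich sample.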